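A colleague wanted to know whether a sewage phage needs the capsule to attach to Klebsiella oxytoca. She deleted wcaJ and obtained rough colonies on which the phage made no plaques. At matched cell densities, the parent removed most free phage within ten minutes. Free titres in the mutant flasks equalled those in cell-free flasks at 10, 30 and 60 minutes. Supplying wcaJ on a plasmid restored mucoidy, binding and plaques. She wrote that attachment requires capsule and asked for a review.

Her conclusion stands. The time to doubt a rough mutant is when it still binds phage and that binding is credited to a second receptor. Rough, resistant cells, even those lacking wcaJ, can keep high-molecular-weight polysaccharide and take up most of the phage within an hour, while similar-looking mutants take up almost none. Such a claim calls for a polysaccharide gel and a comparison of different capsule mutants at early and late times. Reports of this effect are mixed, so check your own strain, starting with a late adsorption sample.

She already has that sample. At 60 minutes, her mutant had removed no more phage than medium alone. Percent adsorbed, calculated as 100 × (1 − free titre / time-matched cell-free titre), is therefore about zero throughout, and there is no leftover binding to explain. Complementation also ties the defect to the deleted gene.

She needs no extraction or extra mutants for this claim. She should plot the parent, mutant and complemented strain together and report that attachment depends on capsule under these conditions.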